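A pharmacologist might expect more receptor to give a bigger drug response. But abundant copies of a spontaneously active receptor recruit their partner, arrestin, before any drug arrives, leaving little response to measure.

Plant biologists likewise find that some damaged immune receptors still kill leaf cells when overexpressed, possibly because numbers compensate for weakness. Both assays lose a difference at high abundance.

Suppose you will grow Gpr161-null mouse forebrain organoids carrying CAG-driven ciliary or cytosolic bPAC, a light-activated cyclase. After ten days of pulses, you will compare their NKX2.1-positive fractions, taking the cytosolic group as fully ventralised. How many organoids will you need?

The calculation trusts a strongly driven control to stay inert, which excess makes doubtful.

| Receptor assays | Organoids |
|---|---|
| Surplus receptor | Prolonged, strong cyclase activity |
| Signal without drug | Possible rescue without ciliary targeting |
| Mutant resembles normal | Cytosolic may resemble ciliary |

If this holds, you will overestimate the gap and grow too few organoids, or chase a gap that isn't there.

In human GPR161-null organoids, sustained cAMP suppresses ventral fate through either construct or forskolin, possibly by overwhelming compartmentalisation. For mouse this remains a suspicion, so provisionally count the cytosolic arm as dorsalising. Pilot both lines, lit and dark, for the full ten days. Calculate each line's dark-minus-light change, and base your sample size on the difference between those changes and its variability.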